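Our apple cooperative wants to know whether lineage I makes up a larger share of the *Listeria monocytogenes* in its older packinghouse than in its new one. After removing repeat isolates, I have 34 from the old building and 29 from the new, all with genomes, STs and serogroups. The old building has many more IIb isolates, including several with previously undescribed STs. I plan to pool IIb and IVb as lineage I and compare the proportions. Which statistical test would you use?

A test on those counts could show an excess of lineage I that is really lineage III. Some lineage III strains possess ORF2819 and therefore type as IIb. This lineage can be abundant in one packinghouse and scarce in another, so the error need not cancel between buildings. Fix the assignments first.

Keep the known lineages of established STs. An undescribed ST matching a member of an established clonal complex at six loci normally inherits that lineage. For the remainder, calculate core-genome MLST allele differences and construct a neighbor-joining tree that includes references for each of the four lineages. Assign by clear clustering, even against the serogroup, which belongs in a separate column with no serotype inferred. Leave anything unplaced as unconfirmed.

Now recount lineage I versus other lineages in each building and apply Fisher's exact test. Check whether counting the unconfirmed isolates either way changes your conclusion.

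Do not substitute a correction factor or move every new ST into lineage III. Most IIb isolates are lineage I, and too little is known to supply a general error rate.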